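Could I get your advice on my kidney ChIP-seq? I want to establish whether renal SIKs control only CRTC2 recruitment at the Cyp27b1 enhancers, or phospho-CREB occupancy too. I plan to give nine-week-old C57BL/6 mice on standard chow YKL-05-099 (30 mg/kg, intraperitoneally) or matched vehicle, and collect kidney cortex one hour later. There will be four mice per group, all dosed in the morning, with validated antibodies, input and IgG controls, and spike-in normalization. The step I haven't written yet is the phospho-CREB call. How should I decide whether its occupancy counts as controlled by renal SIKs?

The call depends on how a change could arise. SIKs phosphorylate CRTC2 and hold it in the cytoplasm, so inhibition has a direct route to CRTC2 recruitment. CREB Ser133 is phosphorylated by PKA and other kinases, but incoming CRTC2 can stabilize CREB on DNA. A local increase in phospho-CREB occupancy is therefore plausible even without new phosphorylation.

Timing seems fine, since an hour suits these rapid events and morning dosing limits circadian variation. Dilution by other cortical cells is also tolerable, because proximal tubule dominates the cortex and CRTC2 recruitment will show whether you can detect a response at these enhancers. Four mice per group could miss a modest effect, however, so a nonsignificant difference alone cannot mean that only CRTC2 is controlled.

What I can't dismiss is the word renal. Intraperitoneal YKL-05-099 also reaches bone and parathyroid, and your mice have an intact calcium and PTH feedback loop. PTH can change within minutes and drives CREB phosphorylation through PKA at these very enhancers. If the drug raises PTH, phospho-CREB could rise without renal SIKs being responsible, and if it lowers PTH, a real local increase could be hidden. I don't know that either happens within your hour, but vehicle, IgG and spike-in controls cannot reveal it. Nor can CRTC2 recruitment, which PTH also produces, and a terminal hormone measurement could miss an earlier pulse.

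I would therefore make the call with PTH held constant, running your drug and vehicle comparison in parathyroidectomized mice on fixed, low PTH replacement. Specify the enhancers and smallest meaningful change beforehand, with each mouse as one replicate. A phospho-CREB change that persists there supports renal SIK control, within the inhibitor's selectivity. Increased CRTC2 with a phospho-CREB confidence interval excluding that meaningful change supports control of CRTC2 alone, and anything wider is unresolved. I am quite sure that intact mice by themselves would only justify saying that occupancy responds, or does not detectably respond, to systemic YKL-05-099.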